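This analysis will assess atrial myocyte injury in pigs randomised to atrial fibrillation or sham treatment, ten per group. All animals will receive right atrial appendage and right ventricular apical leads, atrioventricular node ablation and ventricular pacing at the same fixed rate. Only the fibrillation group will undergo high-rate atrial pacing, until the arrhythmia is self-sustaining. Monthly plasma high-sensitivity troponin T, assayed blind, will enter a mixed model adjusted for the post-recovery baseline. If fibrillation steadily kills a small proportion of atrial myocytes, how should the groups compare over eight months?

I'll start at the source. Troponin T could come from the much larger ventricles, but both groups share the leads, ablation and ventricular rate, and the block keeps fibrillation from driving the ventricles fast or irregularly. Procedural and pacing injury should therefore largely cancel. Losing atrial contraction alters filling, but I doubt that would cause comparable sustained ventricular injury.

Next I follow troponin out of a dying atrial cell. Some is digested locally, while the rest reaches plasma, largely as fragments the assay still detects, and is cleared. Is enough left? As a rough estimate, losing 1% of 30 g of atrium monthly, at 0.1 mg troponin per gram, frees 1 microgram daily. Clearance of roughly 100 litres daily gives 10 ng/L before local losses. That is within reach of a high-sensitivity assay, although much slower or mainly apoptotic death could be missed. Because clearance is fast relative to monthly sampling, each value reflects recent injury and does not accumulate.

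I'd expect modestly higher baseline-adjusted troponin T in the fibrillation group, persisting as a roughly steady offset while shams stay near baseline. I'd test the overall group difference after induction, since steady killing needn't produce a widening gap.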